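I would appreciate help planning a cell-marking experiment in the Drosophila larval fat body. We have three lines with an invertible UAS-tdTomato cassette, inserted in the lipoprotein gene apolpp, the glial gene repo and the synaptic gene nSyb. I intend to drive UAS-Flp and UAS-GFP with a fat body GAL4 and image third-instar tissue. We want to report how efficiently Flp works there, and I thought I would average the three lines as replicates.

Keep the three lines separate, because the host gene may decide whether you see anything. A reporter inside a gene that the cell keeps silent can be dark even with GAL4 and Flp, and averaging in such zeros would badly understate recombination. This is known from only a couple of loci in neurons, and silencing is still a hypothesis, so check it in your tissue.

1. Confirm expression from fat body transcript data. I would predict labelling from apolpp, and possibly none from repo or nSyb.
2. Obtain a ubiquitous driver now, and cross it with UAS-Flp to those two lines. Look for red cells in the nervous system particularly.
3. Test your fat body driver and Flp with a reporter known to label that tissue.
4. For each larva and line, divide double-positive cells by GFP-positive cells. This is a lower bound on inversion.

If both controls work, report a dark line as a true labelling zero for that locus in fat body. Failure in step 2 implicates the stock or cross, and failure in step 3 implicates the driver, Flp or detection. To learn whether dark cells inverted, use orientation-specific PCR on isolated GFP-positive cells.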